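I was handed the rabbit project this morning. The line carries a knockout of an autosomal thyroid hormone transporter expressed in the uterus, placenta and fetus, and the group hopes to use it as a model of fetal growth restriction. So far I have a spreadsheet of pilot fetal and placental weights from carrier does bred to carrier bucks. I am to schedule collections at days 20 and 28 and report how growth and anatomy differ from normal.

What will count as normal? The spreadsheet offers only wild-type siblings, and each of those grew inside a carrier doe beside mutant placentas. If the transporter changes hormone exposure throughout the pregnancy, they could be small or malformed too. I might subtract one restricted fetus from another and reject a useful model.

So my first request is for wild-type does bred to wild-type bucks. They must come from our colony, match the carriers in age and parity, and be mated in the same weeks for both collection days. The pilot's between-litter variance will tell me how many I need. Each doe counts once between crosses, however many fetuses she carries.

I will keep four labels: null, heterozygote, intercross wild type and control-cross wild type. Merging the last two would blur exactly what I need to see. I should also check for imprinting, since my heterozygotes will have mixed parental origins.

I want three estimates. Null minus intercross wild type tells me what the fetus's own genotype does. Intercross wild type minus control-cross wild type tells me what the litter shares. Adding them answers the question I was given. I will fit cross, genotype, sex and litter size, with litter random, and keep days 20 and 28 apart in case the direction flips.

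Someone else can code the specimens before I score them. I will plot defects against weight and see whether they are still found at day 28, because a small fetus may simply be behind.

This worry rests on one mouse gene, so I cannot assume it holds in rabbits. If my two wild-type groups agree within a tight interval, siblings will do for that outcome. If they disagree, I will review mating times and litter sizes and present both baselines. I still could not blame the doe, as the buck and neighboring fetuses also differ. That would take reciprocal carrier × wild-type crosses or embryo transfer.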